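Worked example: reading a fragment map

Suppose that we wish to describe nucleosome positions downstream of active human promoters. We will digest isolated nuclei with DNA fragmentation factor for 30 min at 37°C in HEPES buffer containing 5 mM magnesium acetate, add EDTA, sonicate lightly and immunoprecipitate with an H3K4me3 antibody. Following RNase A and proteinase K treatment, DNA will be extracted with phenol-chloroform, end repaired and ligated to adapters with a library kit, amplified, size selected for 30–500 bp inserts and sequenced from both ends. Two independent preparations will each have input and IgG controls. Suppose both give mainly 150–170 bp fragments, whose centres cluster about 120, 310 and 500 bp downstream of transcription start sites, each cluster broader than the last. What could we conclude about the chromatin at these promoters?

Let's start with the lengths. A nucleosome protects about 147 bp, and this nuclease cuts in linkers, so 150–170 bp fits one nucleosome with a little flanking DNA. Each fragment's centre then approximates the nucleosome's centre.

Could we be selecting fragments whose ends happen to ligate well? DNA fragmentation factor leaves mostly blunt ends with 5′ phosphates and 3′ hydroxyls, and we repair the ends anyway, including any damaged by sonication. To create these clusters, a ligation bias would have to survive repair and recur at regular distances across many promoters, which is very unlikely.

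We should also ask what the antibody selects. We see nucleosomes carrying H3K4me3, so peak heights mix occupancy with methylation and recovery. That could weaken the downstream peaks, but it would hardly create their regular spacing. Our input lets us check positions without antibody selection, and IgG shows the background.

Now we subtract: 310 minus 120 and 500 minus 310 both give 190 bp. We can conclude that these promoters carry, on average, a phased array of H3K4me3-marked nucleosomes, with +1, +2 and +3 centred near 120, 310 and 500 bp and linkers of roughly 40–45 bp. The +1 nucleosome begins about 45 bp downstream of the start site and is the most consistently positioned. The broadening shows that positions become more variable further downstream, as we would expect if small spacing differences accumulate. Because we pooled cells and genes, we cannot assign that variation to either, or say that all three nucleosomes are marked on the same molecule.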